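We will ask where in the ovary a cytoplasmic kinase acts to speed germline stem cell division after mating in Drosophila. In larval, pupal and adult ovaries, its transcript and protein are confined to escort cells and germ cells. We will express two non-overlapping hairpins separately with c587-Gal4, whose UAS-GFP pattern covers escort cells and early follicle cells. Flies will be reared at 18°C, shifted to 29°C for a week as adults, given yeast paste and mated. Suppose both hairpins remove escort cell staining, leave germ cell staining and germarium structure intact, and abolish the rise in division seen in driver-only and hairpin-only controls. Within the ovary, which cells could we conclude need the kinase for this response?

The driver is active in escort cells and early follicle cells, while the kinase is found in escort cells and germ cells. A hairpin can act on its intended target only where driver and transcript coincide, and within the ovary that overlap is the escort cells.

The follicle cell expression would ordinarily prevent assignment to one cell type. Here, however, neither transcript nor protein is detected in those cells, so there is no evident kinase for them to lose. Expression below detection is conceivable, but it is a weak explanation beside the visible loss from escort cells. The larval and pupal patterns also argue against an earlier role in some other ovarian population.

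Germ cells retain their staining and lie outside the driver pattern, so unintended germline knockdown is unlikely. That does not show that their kinase is dispensable, because the experiment never removes it.

A shared off-target effect is improbable with two non-overlapping hairpins. The driver-only and hairpin-only controls still respond to mating, which argues against the insertions, the yeast or the week at 29°C being responsible. Rearing at 18°C reduces Gal4 activity without abolishing it, but intact germaria make gross developmental damage or escort cell loss a poor explanation. Any residual early knockdown would bear on when the kinase is needed more than where.

The driver could also act in tissues outside the ovary, which these stainings do not address. That limits claims about the whole animal, but it supplies no additional ovarian candidate.

I would conclude that, within the ovary, escort cells need the kinase for the mating-induced rise in germline stem cell division. Since the protein is cytoplasmic, it presumably acts by changing how those cells signal to or support the stem cells. I am fairly confident of this assignment and would not add a follicle cell driver to defend it, while leaving any further requirement in germ cells explicitly untested.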